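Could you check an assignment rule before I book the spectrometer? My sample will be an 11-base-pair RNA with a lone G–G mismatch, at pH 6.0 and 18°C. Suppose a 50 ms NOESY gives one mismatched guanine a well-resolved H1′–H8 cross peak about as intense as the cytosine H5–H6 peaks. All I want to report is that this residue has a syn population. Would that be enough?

At short mixing times, an NOE depends steeply on distance, and syn guanine holds H8 close to H1′. Trouble arises at G–G mismatches when peaks are broad and a weak NOE is taken to mean anti. Your cross peak would be strong and resolved, which broadening cannot produce, and 50 ms leaves little time for spin diffusion. The ordinary reading therefore holds, with no extra samples needed. Integrate the peak, give its volume relative to the cytosine reference, and report a syn population at that guanine.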